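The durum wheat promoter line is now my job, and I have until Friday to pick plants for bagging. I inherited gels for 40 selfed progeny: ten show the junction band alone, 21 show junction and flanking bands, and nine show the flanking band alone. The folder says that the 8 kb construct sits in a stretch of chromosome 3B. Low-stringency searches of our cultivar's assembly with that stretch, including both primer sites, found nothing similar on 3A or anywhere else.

Can I take the 21 double positives at face value? Durum is tetraploid, and I know how a flanking reaction can mislead in a polyploid. With both target alleles blocked by an insert, the primers may copy a homeolog, so a homozygote appears to retain an intact allele.

That requires a related sequence for them to copy. This stretch has none, and the search used our own cultivar. I have no reason to sequence the flanking products or order new primers. Ordinary scoring will do.

First, I'll look over the control lanes. Water should be blank in both reactions, and untransformed durum should show only the flanking band. I'll check the product sizes against the ladder while I'm there.

Second, I'll enter the calls. The ten plants with just the junction band are homozygous, because the extra 8 kb prevents amplification across either allele in our short program. The 21 with both bands are hemizygous. The nine with just the flanking band lack this insertion.

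Third, I'll note the segregation. Forty progeny should divide about 10:20:10, and these divide 10:21:9. Ten homozygotes among 31 carriers is almost exactly the third I would expect.

Fourth, I'll rerun the ten candidates beside a hemizygous sibling. That is my usual guard against a failed flanking reaction or a swapped label, and it takes an afternoon.

Finally, I'll tag the plants that repeat, bag their spikes before flowering, and harvest each separately. I'll keep three null siblings as comparison material. The list can go to the greenhouse on Friday.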